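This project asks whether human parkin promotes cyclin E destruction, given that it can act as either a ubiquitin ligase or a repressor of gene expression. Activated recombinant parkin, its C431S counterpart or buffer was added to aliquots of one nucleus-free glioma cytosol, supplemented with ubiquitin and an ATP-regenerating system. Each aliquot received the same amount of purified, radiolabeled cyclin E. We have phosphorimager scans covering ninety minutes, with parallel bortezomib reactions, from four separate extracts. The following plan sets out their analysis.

The main comparison will be the cyclin E decay rate with wild-type parkin against that with C431S. Such a comparison can mislead when parkin is expressed in living cells, because the mutation may also release repression of the target gene. That setting calls for catalytically intact parkin carrying a nuclear export signal. Here parkin meets a fixed supply of labeled protein in cytosol without nuclei. Transcription cannot contribute to the signal, so the mutant can be read in the usual way.

1. Subtract local background from each full-length cyclin E band, and exclude saturated exposures. Express every value as a fraction of the starting signal in the same reaction.

2. Confirm from the input samples that wild type and mutant were present in equal amounts and were similarly soluble.

3. Plot the natural logarithm of the remaining fraction against time. Where the plot is straight, take the negative slope as the rate constant k and calculate the half-life as ln(2)/k. If it curves clearly, compare the fractions remaining at ninety minutes.

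4. Within each extract, subtract the C431S rate from the wild-type rate. Report the mean difference and its confidence interval, treating extracts as the independent replicates.

5. Compare both rates with the buffer reaction, which measures turnover by enzymes already in the cytosol.

6. Examine the bortezomib reactions for preservation of the label, counting any ladder above the main band. This distinguishes proteasomal destruction from modification alone or cleavage by other proteases.

Faster loss with wild type, a mutant rate close to buffer, and protection by bortezomib will together be reported as proteasomal degradation that depends on parkin's catalytic activity. Similar rates across the three additions will be reported as no detectable effect. Either conclusion will apply to these extracts at the parkin concentration used.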